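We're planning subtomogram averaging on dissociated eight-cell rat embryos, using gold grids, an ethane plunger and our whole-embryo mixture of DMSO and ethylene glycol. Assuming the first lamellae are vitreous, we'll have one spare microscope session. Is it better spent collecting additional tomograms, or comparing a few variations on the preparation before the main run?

Notice that the recipe comes from a thicker sample, and that your checkpoint asks only whether it was sufficient. Protective measures seldom get trimmed under those conditions, even when they eat into the measurement. Your separated cells probably cool faster than embryos and may need much less cryoprotectant. Any excess would reduce contrast in every tomogram, including the additional ones.

I'd compare preparations, varying the concentration downward. Mouse blastomeres at the 6/8-cell stage vitrify reliably with 2.33% of each agent, against 7.5% for intact embryos, but not with 1.75%. Rat cells may have a different threshold, so try your current strength alongside 3.5%, 2.33% and 1.75% of each, keeping cells well spaced. Examine several lamellae from each, and compare contrast at the same thickness and defocus. Do the main run in the most dilute mixture that consistently avoids crystalline ice.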